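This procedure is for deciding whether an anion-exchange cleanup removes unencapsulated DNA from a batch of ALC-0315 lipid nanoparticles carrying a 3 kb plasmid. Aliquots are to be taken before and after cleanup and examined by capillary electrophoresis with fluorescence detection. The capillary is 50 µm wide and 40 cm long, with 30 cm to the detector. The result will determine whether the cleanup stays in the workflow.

1. Apply a dynamic neutral coating and run at −10 kV with 0.6 psi, so that free DNA comes out first. In bare silica at +10 kV, plasmid sits under the particle peak, and failed cleanup could look successful. Support for both patterns is limited to one plasmid, without quantification.
2. Use 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green, and stain samples with 10% v/v of 1:100 dye. Separation in other buffers is unproven.
3. Spike one aliquot with plasmid and treat another with 10–50% v/v propanol for 10 minutes at room temperature. Both should enlarge the early peak where plasmid alone runs. This locates free DNA without excluding DNA–lipid complexes.
4. Run plasmid, intact particles and two known spikes in both polarities, because accuracy still needs demonstrating. Require a separate peak with the expected growth.
5. In a passing mode, try calculating free over total DNA from intact and fully disrupted aliquots against matrix-matched standards. Raw area shares mislead because disruption increases fluorescence.
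6. Keep the cleanup if the calibrated free fraction falls. If neither mode passes, decide with an independent assay.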